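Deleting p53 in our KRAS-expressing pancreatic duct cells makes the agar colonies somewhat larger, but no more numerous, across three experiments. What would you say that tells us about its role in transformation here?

It suggests that p53 restrains colony expansion in these cells, but isn't the main limit on how many start growing without anchorage in your current medium. That fraction may be set by KRAS level or cell state. I'd report that p53 loss "increased colony size without detectably changing colony-forming efficiency", which is a modest contribution to one aspect of transformation.

To sharpen that interpretation, I'd do the following, in order:

1. Compare growth on plastic. A similar advantage there would suggest a general growth effect. A colony 25% wider has roughly twice the volume, which is only one extra doubling over the whole assay.
2. Check p53 function in the controls with 10 µM nutlin-3 for 24 hours and a p21 blot. If the line was immortalised with E6 or SV40 large T, p53 is already suppressed and deletion will underestimate its role.
3. Confirm the size effect in independent knockout clones or pools, using each experiment's median diameter as the replicate, since clonal variation can produce modest differences.
4. Measure EdU and cleaved caspase-3 after 48 to 72 hours on low-attachment plates to separate faster division from better survival.

If controls form many colonies despite working p53, and your medium contains EGF, insulin and hydrocortisone, try withholding those for the first three days in agar. A continuous supply can hide p53's effect on colony number in RAS-expressing mammary cells, though that may not carry over to duct cells.

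Agar doesn't capture invasion or genome instability, and established KRAS cells may already have escaped senescence, so p53 could matter more in a tumour. A claim about tumour initiation would need limiting-dilution transplants.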